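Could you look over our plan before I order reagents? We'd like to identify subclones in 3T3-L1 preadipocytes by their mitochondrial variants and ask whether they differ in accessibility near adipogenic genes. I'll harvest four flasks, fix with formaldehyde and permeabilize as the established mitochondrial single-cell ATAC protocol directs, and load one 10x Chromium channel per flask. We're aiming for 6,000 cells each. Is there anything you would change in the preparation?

Your preparation is right as it stands. Formaldehyde gives poor mitochondrial recovery in this line when the protocol is carried over to DNBelab C4, where cold absolute methanol is the fixative to use. You're loading a Chromium, the platform for which the formaldehyde protocol was developed, so follow it as written.

1. Harvest each flask into a clean single-cell suspension.
2. Fix with formaldehyde, quench and wash, using the protocol's amounts and times.
3. Permeabilize with its mild lysis buffer, then wash and count.
4. Tagment, load one channel per flask, and complete the 10x ATAC libraries.
5. Mask the nuclear copies of mitochondrial DNA in the mouse reference, and align your reads to it.
6. Call mitochondrial variants in each cell, group cells that share informative variants, and compare the groups' accessibility around your adipogenic genes.

Handle the four flasks alike, and keep track of which flask each cell came from for the comparison. Go ahead and order the formaldehyde and the usual 10x reagents.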